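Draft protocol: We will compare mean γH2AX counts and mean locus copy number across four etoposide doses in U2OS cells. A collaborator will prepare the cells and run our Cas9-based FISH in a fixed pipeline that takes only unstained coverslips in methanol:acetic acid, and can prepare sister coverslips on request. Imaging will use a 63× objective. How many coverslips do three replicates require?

Comments: Doubling samples because of harsh processing can be needless, since durable traces often remain. Spiders kept for years in 95% ethanol can still yield RNA sequences, probably because dehydration slows decay. Similarly, finished antibody staining can withstand methanol:acetic acid without crosslinking, though laboratories differ and anyone relying on that should check it.

That requires antibodies to be bound beforehand. These cells meet the acid unstained, so histones are extracted and γH2AX foci largely lost. The usual separate samples are right, and suffice for comparing means.

1. Request 24 coverslips, two per dose per replicate.
2. Have one of each pair fixed only in methanol, for 5 minutes at −20°C, and stain it.
3. Use its acid-fixed partner for FISH.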